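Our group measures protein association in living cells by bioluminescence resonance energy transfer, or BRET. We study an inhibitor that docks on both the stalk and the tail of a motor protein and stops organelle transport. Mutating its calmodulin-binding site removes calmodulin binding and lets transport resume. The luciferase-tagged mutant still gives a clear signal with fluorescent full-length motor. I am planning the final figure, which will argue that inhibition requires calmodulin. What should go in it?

Include a separate test of each docking site. A single attachment can keep donor and acceptor close enough for BRET, concealing loss of the other.

Make motors lacking either the stalk site or the tail site. Measure both, plus intact motor, against the wild-type and mutant inhibitors used for transport, at matched expression. Compare inhibitors within each motor construct, because deletions alter tag geometry, and require a wild-type signal above background.

If both contacts persist, your argument is supported. If one disappears, recovered transport could reflect that loss, lost calmodulin binding, or both.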